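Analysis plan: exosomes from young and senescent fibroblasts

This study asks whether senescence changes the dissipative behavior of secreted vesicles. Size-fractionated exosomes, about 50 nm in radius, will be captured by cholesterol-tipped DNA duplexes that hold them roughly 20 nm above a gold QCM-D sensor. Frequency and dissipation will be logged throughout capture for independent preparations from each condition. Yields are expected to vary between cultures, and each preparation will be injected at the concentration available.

The primary outcome will be the prefactor a in ΔD = a|Δf|^β, with β shared by all preparations and set to 0.85 by default.

This choice prevents yield from masquerading as a senescence effect. For tethered exosomes, |Δf| is proportional to coverage, but hydrodynamic interactions make dissipation grow more slowly. The conventional ratio ΔD/|Δf| consequently falls about 10% whenever binding doubles. Extrapolating it to zero, as is appropriate for directly adsorbed particles, retains most of this bias because no limiting value is experimentally accessible.

1. All runs will use the 35 MHz overtone and identical frequency normalization, buffer and tether.
2. Both signals will be zeroed immediately before exosome binding, since an offset bends a logarithmic plot.
3. Data will be retained from the point where both signals clearly exceed noise and drift until the plateau. They will be binned evenly in ln |Δf| so that late readings do not dominate.
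4. The slope of ln ΔD against ln |Δf| will be fitted freely for every run. Straight lines near 0.85 will confirm the default. Another exponent will be adopted only if the runs jointly support it.
5. For each run, ln a will be calculated as the mean of ln ΔD − β ln |Δf| over the bins.
6. We will check that ΔD/|Δf|^β shows no trend and that a is stable when recalculated within the frequency window common to all runs. If exponents differ, the outcome will become ΔD at a shared |Δf|.
7. Conditions will be compared with independent preparations as replicates. We will report a alongside β and the fitted range, expressing ΔD in units of 10⁻⁶ and Δf in Hz.

A higher a will mean greater dissipation at equal frequency shift. Because larger vesicles also raise it, any interpretation in terms of softness will require matching size distributions.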